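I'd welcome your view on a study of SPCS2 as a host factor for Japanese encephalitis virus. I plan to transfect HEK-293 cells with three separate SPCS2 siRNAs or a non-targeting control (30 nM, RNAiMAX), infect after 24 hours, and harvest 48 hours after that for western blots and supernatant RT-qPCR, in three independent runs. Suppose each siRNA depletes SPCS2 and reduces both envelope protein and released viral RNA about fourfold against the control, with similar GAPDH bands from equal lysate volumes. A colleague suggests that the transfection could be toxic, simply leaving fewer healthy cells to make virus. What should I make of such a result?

For cell loss alone to explain a fourfold reduction, the knockdown wells would need to hold roughly a quarter as many cells as the controls. Because equal lysate volumes were loaded, such a loss should weaken GAPDH visibly, provided the bands are not saturated. Instead, envelope protein falls while GAPDH holds steady. The non-targeting control also receives the same lipid and RNA dose, which HEK-293 cells generally tolerate, so general transfection toxicity is already accounted for.

A particular siRNA could impair cells through off-target silencing without killing them. However, three separate sequences would each have to do so to a similar degree while sparing cell mass, which is much less likely than an effect of their shared target. Depleting a signal peptidase subunit might itself alter secretory function, but that would be a mechanism of SPCS2 dependence rather than a transfection artefact.

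The result would therefore support SPCS2 being needed for efficient virus production in these cells, with knockdown lowering envelope protein and released RNA about fourfold. Having fewer healthy cells is an unlikely explanation, and a parallel viability measurement would document that directly. The data would leave open which stage of infection is affected and whether SPCS2 acts directly on viral proteins.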